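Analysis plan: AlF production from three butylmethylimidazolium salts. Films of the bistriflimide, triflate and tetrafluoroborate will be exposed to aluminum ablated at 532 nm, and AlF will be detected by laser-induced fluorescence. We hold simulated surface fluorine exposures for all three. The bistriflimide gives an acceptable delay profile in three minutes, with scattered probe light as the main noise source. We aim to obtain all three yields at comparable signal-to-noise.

Acquisition times will follow each anion's measured signal ratio to bistriflimide, r. Exposure will not set them, because anions with similarly exposed CF₃ groups can differ over tenfold in yield. Provisionally, we will budget r = 0.07 for triflate and about 1 for tetrafluoroborate, despite its low exposure. Background-limited time scales as 1/r², giving roughly ten hours and three minutes, respectively. Because these starting values may not carry between instruments, we will first alternate each salt with bistriflimide at one high fluence and revise the schedule from those ratios.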